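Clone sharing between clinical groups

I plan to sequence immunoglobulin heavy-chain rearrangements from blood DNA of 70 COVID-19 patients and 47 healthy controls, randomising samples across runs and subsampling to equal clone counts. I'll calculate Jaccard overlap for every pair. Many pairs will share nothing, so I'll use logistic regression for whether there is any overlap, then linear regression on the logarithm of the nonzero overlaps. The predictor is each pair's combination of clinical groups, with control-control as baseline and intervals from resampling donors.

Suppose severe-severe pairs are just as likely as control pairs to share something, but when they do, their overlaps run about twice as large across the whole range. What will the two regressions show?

I'll follow a shared clone through to the final number. It first has to survive blood sampling, sequencing and subsampling in both donors. Many won't, but equal clone counts make the comparison fair, and the supposed result already describes what survives. Pairs with no shared clones then count as zeros in the logistic model, while every other pair also enters the linear model.

Could my choice of distribution create or reverse the difference there? Small overlaps are discrete and skewed, so their logarithms may not be normal. That could affect the interpretation if the groups differed mainly in spread or in a few extreme pairs. Here, however, the whole distribution doubles, which adds the same amount to every log value regardless of its shape. Resampling donors also avoids relying on normal errors and accounts for each donor appearing in many pairs.

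I therefore expect the logistic regression to give a severe-severe coefficient near zero, or an odds ratio near 1. The linear regression should give about 0.69 in natural logs, or 0.30 in base ten, meaning twice the geometric mean overlap among pairs that share anything. Whether its interval excludes zero depends on the number of severe donors and their variability.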